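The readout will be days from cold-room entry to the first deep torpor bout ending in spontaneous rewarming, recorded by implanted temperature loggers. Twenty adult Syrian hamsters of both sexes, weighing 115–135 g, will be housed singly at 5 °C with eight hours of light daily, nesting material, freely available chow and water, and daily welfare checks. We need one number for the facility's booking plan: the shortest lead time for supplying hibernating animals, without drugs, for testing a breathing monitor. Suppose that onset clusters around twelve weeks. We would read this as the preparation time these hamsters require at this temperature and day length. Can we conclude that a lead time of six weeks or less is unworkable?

The measurement itself looks dependable. Implanted loggers will catch bouts lasting a day or more, and requiring spontaneous rewarming separates torpor from hypothermic collapse. Sex differences and sampling error could shift the estimate, but with twenty animals clustered near twelve weeks, they could hardly conceal a typical onset of six. Daily checks might interrupt some bouts, although tight clustering would fit a slow physiological change better than chance disturbance.

The harder question is what sets that pace. Short days bring gonadal regression and other winter adjustments over many weeks, which could impose a real minimum. However, Syrian hamsters are facultative hibernators, and their entry into torpor is also sensitive to energy balance and body mass. Temperature and day length are thus only part of the regime being timed.

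A 125 g hamster at 5 °C might spend roughly 100–150 kJ daily. That is only about 7–10 g of chow, which it can readily eat when food is unlimited. By comparison, 15 g of body fat holds under 600 kJ, or about five days of expenditure. Even a one-fifth shortfall in intake would consume that reserve in three to four weeks. Feeding therefore controls a pressure that could act well within six weeks, and this design removes it. Twelve weeks could be how long well-fed hamsters postpone torpor, even if they are capable of it much sooner.

Restriction might fail to advance deep torpor, or might cause unacceptable weight loss first. But it is a drug-free option at the same temperature and day length, and the proposed data could not exclude it. They would support a twelve-week booking for freely fed animals without showing that six weeks is unworkable.

I recommend randomising the twenty hamsters, balanced by sex and weight, between free feeding and a veterinary-approved restricted ration, with preset weight-loss and failure-to-rewarm criteria for rescue. The booking figure should come from whichever regime safely supplies enough hibernating animals sooner.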